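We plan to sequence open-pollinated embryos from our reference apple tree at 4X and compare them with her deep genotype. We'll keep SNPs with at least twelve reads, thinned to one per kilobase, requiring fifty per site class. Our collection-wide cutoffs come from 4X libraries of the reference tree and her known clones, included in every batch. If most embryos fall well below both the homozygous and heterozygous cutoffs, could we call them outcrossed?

Shallow reads might seem too flimsy for genotyping, but your twelve-read filter restricts you to adequately supported sites.

I did pause over a general cutoff rejecting most of a family, because such rules can exclude true cases unlike those they were built on. Purity standards, for example, reject some root DNA that amplifies well. In apple, certain genotypes inexplicably mismatch themselves enough for their clones to look outcrossed under another tree's cutoff.

That requires the cutoff to come from another genotype, though. Yours comes from this very mother, at the same depth and in the same batch, so her background error is already counted. Read the scores as usual, and report embryos well below both cutoffs as probably outcrossed.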